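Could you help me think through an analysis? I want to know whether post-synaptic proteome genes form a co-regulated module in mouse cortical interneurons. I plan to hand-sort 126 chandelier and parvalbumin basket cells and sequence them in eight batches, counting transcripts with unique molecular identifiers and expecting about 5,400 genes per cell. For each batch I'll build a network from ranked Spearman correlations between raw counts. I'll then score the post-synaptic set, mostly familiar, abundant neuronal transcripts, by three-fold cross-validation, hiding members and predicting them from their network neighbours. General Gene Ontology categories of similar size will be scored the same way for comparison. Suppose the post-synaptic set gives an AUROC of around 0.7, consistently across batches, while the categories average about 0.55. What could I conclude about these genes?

The two kinds of gene set are matched for size, but the post-synaptic genes are unusually abundant, and that matters with raw counts. A cell that yields more molecules gives higher counts for nearly everything. Abundant genes track this variation closely, while scarce genes are dominated by zeroes and sampling noise. Abundant genes therefore become one another's neighbours, and a hidden member is easy to recover without any shared regulation.

Could that account for 0.7 against 0.55? It readily could, since nothing in your analysis removes differences in depth, and the bias favours your set. Cross-validation preserves it, and every batch contains it, so consistency offers no protection.

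Normalise for each cell's depth, then score many random sets matched to yours for size, mean expression and detection rate. Check within each cell type too. A clear advantage over those sets would support specific co-expression.

As planned, you could conclude that these genes are predictable from the network, but not that they form a co-regulated module.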